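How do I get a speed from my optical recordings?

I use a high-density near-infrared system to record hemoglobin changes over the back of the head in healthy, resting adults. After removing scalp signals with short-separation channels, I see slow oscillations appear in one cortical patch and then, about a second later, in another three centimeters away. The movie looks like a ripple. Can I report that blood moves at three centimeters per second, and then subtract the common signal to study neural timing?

I wouldn't report that speed. Like BOLD imaging, your instrument sees activity through local vascular responses, whose timing can differ by seconds. Arterial arrival varies by only around half a second. Two patches triggered together will look like a ripple if one responds more slowly, and that is the likelier main explanation.

This reasoning comes from fMRI, where reports are mixed, so try it on your own system:

1. Band-pass the resting data at 0.01–0.1 Hz. Find each location's best-correlating shift, within ±6 seconds, against the cortical average, and discard matches that autocorrelated noise could explain.
2. Drive visual cortex simultaneously with a large reversing checkerboard, alternating 6 seconds on and 24 off. Compute shifts against the responding area's average.
3. Center the two maps and correlate their shared locations. If they agree, your ripple can arise without anything traveling.

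Subtracting the common signal won't isolate neural timing either, because the remaining network fluctuations inherit the same vascular delays. Shift each trace back by its resting lag first, treating this as an approximate correction.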